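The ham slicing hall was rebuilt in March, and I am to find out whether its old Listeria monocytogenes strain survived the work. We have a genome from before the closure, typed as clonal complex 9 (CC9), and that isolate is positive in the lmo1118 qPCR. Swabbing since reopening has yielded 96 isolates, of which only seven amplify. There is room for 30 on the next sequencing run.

Normally I would sequence the seven and shelve the rest, but that could declare the strain gone while it is still there. Members of one CC9 clone can lose lmo1118 and remain almost identical elsewhere. The assay might miss hardly any or as much as a third or so. High losses are known from just one clone, so I must check ours.

I will make each negative show that it is something else. First I will list the hall's other complexes and run their assays on known positives and negatives at matched DNA concentrations. Each cycle threshold cutoff goes just above the early true positives, since a published cutoff can admit late signals from the wrong complex. Then I will test the 89 negatives, commonest complex first, and remove only clear positives.

Whatever remains, including intermediate signals, gets a species check and joins the seven for sequencing, with a few excluded isolates as controls. Any that do not fit stay unresolved. Distance to the old genome will tell me whether the strain survived.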